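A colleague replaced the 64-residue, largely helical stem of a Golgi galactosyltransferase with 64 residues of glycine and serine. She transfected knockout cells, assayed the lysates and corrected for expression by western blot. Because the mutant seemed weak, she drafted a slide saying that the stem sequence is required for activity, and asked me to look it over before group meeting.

I told her the claim was premature. Turning a helix into a flexible chain more than doubles its possible reach, so her linker might simply be too long. One about half that size can preserve activity that a full-count linker loses, although no ratio is established as best. She should test 4, 35 and 64 residues together against wild type and interpret the most active replacement. Full rescue at any length would overturn her slide for these conditions. If all fall short, she should next try lengths close to the best performer.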